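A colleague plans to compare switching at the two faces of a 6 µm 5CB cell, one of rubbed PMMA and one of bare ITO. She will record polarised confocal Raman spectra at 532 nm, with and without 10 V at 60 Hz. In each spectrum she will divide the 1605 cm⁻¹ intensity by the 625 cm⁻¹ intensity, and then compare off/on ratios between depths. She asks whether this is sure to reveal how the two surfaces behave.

Her plan is the right one. In this cell, raw off/on ratios are much larger at the PMMA, but the gap is mostly optical, and her division removes most of it. That does not guarantee a verdict on anchoring. The 625 cm⁻¹ band is unaffected by in-plane polarisation, but its indifference to field-induced tilt is unproven, and two foci that share the same liquid crystal will agree whatever the surfaces do. She should go ahead at resolved depths, and report different reorientation only where the remaining gap exceeds the noise.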